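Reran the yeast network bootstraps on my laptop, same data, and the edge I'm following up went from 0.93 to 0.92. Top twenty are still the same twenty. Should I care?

No, that's ordinary bootstrap noise. Each run draws different random resamples, so the support values shift slightly even with identical data. Assuming 0.93 is the fraction of resamples containing the edge, its standard error is about 0.008 with 1,000 bootstraps and about 0.026 with 100, so a change of 0.01 is well within expectation. Getting the same top twenty is good evidence that you've run enough to choose candidates, even if their order shuffles a little.

A few habits will make the write-up easier:

- Set and record a random seed for the final run, along with the package versions, so that you can regenerate the numbers. If you run in parallel, use the package's reproducible seeding option too.
- Report the number of bootstraps beside the support value, and take all figures and tables from that one saved run so they agree.
- If both runs used the same settings and different seeds, you can pool them for a slightly more precise estimate at no extra cost.

There's no need to rerun anything before the follow-up. Your edge turns up in more than nine out of ten resamples either way, so it is just as good a candidate as it was before.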